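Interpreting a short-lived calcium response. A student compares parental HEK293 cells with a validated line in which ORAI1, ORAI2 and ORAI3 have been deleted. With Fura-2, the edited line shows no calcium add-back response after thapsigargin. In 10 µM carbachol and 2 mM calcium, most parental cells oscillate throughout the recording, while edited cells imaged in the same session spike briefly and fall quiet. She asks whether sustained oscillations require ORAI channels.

A flat add-back can overstate inhibition when entry is suppressed with a dominant-negative pore mutant. Native subunits remain in such cells and apparently admit enough calcium, below the dye's detection limit, to keep stores supplied. Those experiments need a separate zero-entry reference in the oscillation assay.

Here, all three ORAI genes are deleted, so no native ORAI channels remain to carry that influx. The student's line is itself the zero-entry reference, and she has already recorded it under agonist beside its parent. The ordinary reading is correct: sustained oscillations under these conditions require ORAI-mediated entry. The early spikes draw on calcium already held in the endoplasmic reticulum. They cease because some calcium is pumped out of the cell with each spike and is not replaced.

She can proceed with the usual analysis. For each coverslip, she should report the fractions of oscillating, plateau and nonresponding cells, together with frequency among oscillators. Representative traces should cover the whole recording so that the rundown is visible.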